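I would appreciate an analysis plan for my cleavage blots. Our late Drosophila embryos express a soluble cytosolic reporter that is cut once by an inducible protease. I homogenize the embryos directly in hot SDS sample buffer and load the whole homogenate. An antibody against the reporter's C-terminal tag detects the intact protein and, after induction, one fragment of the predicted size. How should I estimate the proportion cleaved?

Recovery is a concern when secreted fragments might be discarded with matrix. With Slit, labs inexplicably differ, seeing an 80 kDa C-terminal fragment without collagenase or a 40 kDa one after it. A missing band there cannot measure cleavage, and you would check both sizes, the N-terminal fragment, medium, pellet and collagenase release yourself.

Your reporter is cytosolic and you load everything, so use ordinary densitometry. Subtract background, confirm linear signals and comparable transfer, and report fragment / (fragment + intact) across independent collections as the steady-state proportion cleaved.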